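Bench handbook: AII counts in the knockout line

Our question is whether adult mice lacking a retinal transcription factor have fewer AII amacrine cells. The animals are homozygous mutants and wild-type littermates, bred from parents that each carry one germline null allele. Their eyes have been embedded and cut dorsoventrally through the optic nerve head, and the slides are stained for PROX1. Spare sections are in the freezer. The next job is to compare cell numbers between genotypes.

Section plane can distort a result when deletion depends on a driver such as Rx-cre, which may remove a gene completely in nasal retina but spare cells elsewhere. These mutants inherited two null alleles, so every cell lacks the functional gene. Use the existing dorsoventral sections as usual.

1. Select sections through or close to the nerve head, so that all animals are sampled at a comparable position.
2. Code the slides, so that knowledge of genotype cannot influence scoring.
3. Place dorsal and ventral fields at the same eccentricities in each mouse, because density normally varies across the retina.
4. Count brightly PROX1-positive nuclei along the edge of the inner plexiform layer, per unit length of retina. Position and brightness matter because other retinal cells also express PROX1.
5. Average within each mouse before comparing genotypes, since the animal is the independent unit.
6. Check any deficit with another AII marker on the spare sections, to distinguish missing cells from reduced PROX1. Any AII cells that remain can be taken to persist without the gene.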